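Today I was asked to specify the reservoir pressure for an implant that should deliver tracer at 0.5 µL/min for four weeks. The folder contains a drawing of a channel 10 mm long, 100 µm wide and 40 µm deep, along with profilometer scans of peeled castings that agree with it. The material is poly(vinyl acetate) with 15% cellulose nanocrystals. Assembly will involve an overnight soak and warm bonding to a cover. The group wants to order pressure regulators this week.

My calculation needs the height of the finished channel, and these scans cannot give it. Soaking and bonding leave plain castings with roughly 25–50% of their depth, so I should expect 10–20 µm. Even halving the height would raise predicted resistance about sevenfold, and a regulator chosen from the drawing could badly underdose.

The width also has to change. Wet, this material has a modulus near 5 MPa, and a 100 µm roof can adhere to the floor after implantation even with better processing. I will request 50 µm ridges and have the parts made this way.

1. We will cast from dimethylformamide onto PDMS and vacuum-dry for a week at 60 °C.
2. Before any peeling, we will heat-press the film on its mold, between PTFE sheets, for an hour at 90 °C. This is what preserves the shape, at a small cost in initial depth. With no established pressure, I need the lowest that gets test pieces through bonding. The cover gets pressed on its casting slab.
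3. We will cool and demold, using water droplets on brittle films and redrying those under vacuum for 30 minutes at 60 °C.
4. Both layers will soak overnight in 20 °C deionized water before alignment and 15 minutes of bonding at 50 °C.
5. I will measure cross-sections of bonded spares and blow air through every remaining device underwater, rejecting any that fail to bubble solely at the outlets.

Then I can use ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], with the tracer's viscosity μ at body temperature, length L, target flow Q, and measured width w and height h. I must add tubing losses and tissue back pressure.

That estimate is rough for distorted sections, so I will measure delivered volume before we order. Long-term evidence at 50 µm is thin, and stability depends on depth, cover thickness and wet stiffness, so I also want weekly flow checks.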